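Collagen in the eye wall changes the polarization of light. A scanner sensitive to only one polarization can therefore show a gap in intact tissue, and viewing the scan in another plane shows it again. Only polarization-independent imaging escapes the fault. In general, a second look cannot expose a defect built into both looks.

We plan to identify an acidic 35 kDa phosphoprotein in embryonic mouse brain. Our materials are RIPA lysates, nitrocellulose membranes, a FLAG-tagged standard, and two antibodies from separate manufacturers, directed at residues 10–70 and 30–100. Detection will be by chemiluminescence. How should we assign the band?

Notice that the detection methods overlap. Methods that overlap tend to make the same errors, which then pass for confirmation.

| Eye scan | Blot |
|---|---|
| Two viewing planes | Two antibodies |
| One polarization | Shared residues 30–70 |
| Convincing false gap | Convincing off-target band |

We risk studying the wrong protein. The blot also has a separate bias, since tags can slow migration beyond what their mass predicts. Overlapping antibodies may share cross-reactions, so a strong, agreed band beside the standard can be false while a fainter, lower one is real.

Keep every candidate. Run untagged, tagged and empty-vector transfections side by side, and use the untagged position. Add a C-terminal antibody, then compare equal loads of wild-type and knockout brain, verifying the knockout yourself. Assign the band that migrates correctly and is lost with every antibody.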